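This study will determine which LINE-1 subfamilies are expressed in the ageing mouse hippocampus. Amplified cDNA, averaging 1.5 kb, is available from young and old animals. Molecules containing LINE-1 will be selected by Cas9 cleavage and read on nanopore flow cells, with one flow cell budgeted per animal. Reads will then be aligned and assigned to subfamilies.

The usual choice would be phosphatase treatment alone, but cDNA's plentiful 3′ hydroxyls apparently still capture adapters, which then occupy most pores. We will therefore first block 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37 °C, two hours). Inactivation (75 °C, 20 minutes), bead purification, dephosphorylation and cleavage will follow. Before tailing, we will digest Cas9 with thermolabile protease and heat-inactivate, anticipating roughly fourfold more reads. Because evidence is sparse, a pilot must show minimal adapter occupancy.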